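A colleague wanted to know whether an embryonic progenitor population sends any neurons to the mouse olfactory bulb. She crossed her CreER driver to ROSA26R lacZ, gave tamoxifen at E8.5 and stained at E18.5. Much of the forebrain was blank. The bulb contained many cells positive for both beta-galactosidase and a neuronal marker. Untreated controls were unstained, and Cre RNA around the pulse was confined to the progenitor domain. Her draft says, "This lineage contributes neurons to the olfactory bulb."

Her sentence can stand. Trouble arises when someone treats a blank region as proof of no contribution, because recombination may have been weak or mistimed, or ROSA26R may have missed neurons. Evidence for the latter is qualitative and varies between labs, so anyone claiming absence should check Cre and then compare a neuronal reporter in their own lineage. Her question concerns only the bulb, however, and it contains labeled neurons with clean controls. Overlooked cells could only add to that contribution. She should report it as planned, without another cross.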